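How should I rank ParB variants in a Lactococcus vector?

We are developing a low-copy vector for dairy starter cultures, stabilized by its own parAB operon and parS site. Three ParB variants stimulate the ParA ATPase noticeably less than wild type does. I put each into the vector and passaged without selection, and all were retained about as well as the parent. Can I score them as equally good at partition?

Best answer: Not yet. Partition genes expressed beside their centromere can mask substantial defects, even under a constitutive promoter. Separating them can turn a barely visible effect into one of hundreds of times. That evidence comes only from mini-F, so check it in Lactococcus by running both arrangements.

Make a test plasmid with parS but no parAB or killing system. Supply each complete operon from a compatible low-copy vector. Start with wild type and empty vector, tuning expression until wild type fully stabilizes the test plasmid, even if that takes more than native levels.

Passage while selecting only for the supply vector, and sample early. If the plasmid-bearing fraction goes from F₀ to Fₙ in n generations, loss is L = 1 − (Fₙ/F₀)^(1/n). Rank by L(variant)/L(wild type), quoting empty vector as the ceiling.

Before blaming ATPase stimulation, confirm similar protein levels and copy numbers, and intact DNA binding, ParA binding and self-association. Keep your original measurements too, since they describe what your actual vector tolerates.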